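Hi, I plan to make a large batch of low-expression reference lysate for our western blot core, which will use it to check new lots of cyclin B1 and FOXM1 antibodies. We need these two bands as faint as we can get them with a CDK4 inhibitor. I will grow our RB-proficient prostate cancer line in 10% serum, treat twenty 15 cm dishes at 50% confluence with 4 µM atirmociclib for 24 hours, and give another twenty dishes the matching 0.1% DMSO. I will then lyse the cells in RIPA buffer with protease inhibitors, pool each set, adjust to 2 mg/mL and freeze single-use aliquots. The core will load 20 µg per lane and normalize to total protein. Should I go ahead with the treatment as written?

Should this treatment lower both proteins? Yes, in principle. CDK4 inhibition lets RB repress E2F, which reduces FOXM1 and cyclin B1 expression, and both proteins are degraded as cells leave mitosis. The line is RB-proficient, so the most obvious cause of resistance is excluded.

Could handling mislead me? I doubt it. The DMSO is matched, pooling averages out dish differences, and total protein is a suitable normalizer. Crowding could dim the control bands, but starting at 50% confluence makes that a modest concern over one day.

Is 24 hours long enough? I can't tell. Cells already past the restriction point must finish their cycle before losing these proteins, and many prostate lines cycle slowly. A clear decrease at 24 hours could look like success while remaining well above the achievable minimum.

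Can I assume that 4 µM gives the deepest suppression? It is a generous concentration, but I have no dose response in this line. Atirmociclib favors CDK4, so CDK6 or CDK2 might sustain some cycling. Nor is more drug necessarily better, since off-target effects at micromolar concentrations could weaken the G1 arrest or hold cells later in the cycle, where both proteins are abundant. That is only a risk, but comparing one dose with DMSO would not reveal it.

What would it cost to find out? One small plate experiment and a blot, compared with forty dishes and a reference that the core would rely on for a long time.

So would I go ahead as written? Not yet. I would first test 0.25, 1 and 4 µM for 24 and 48 hours against matched DMSO, keeping cultures subconfluent, and blot both proteins at 20 µg per lane. I would then scale up whichever condition gives the faintest bands in healthy cells. I am fairly confident that your treatment will reduce both bands and think 48 hours will probably do better, but I cannot predict the best dose.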